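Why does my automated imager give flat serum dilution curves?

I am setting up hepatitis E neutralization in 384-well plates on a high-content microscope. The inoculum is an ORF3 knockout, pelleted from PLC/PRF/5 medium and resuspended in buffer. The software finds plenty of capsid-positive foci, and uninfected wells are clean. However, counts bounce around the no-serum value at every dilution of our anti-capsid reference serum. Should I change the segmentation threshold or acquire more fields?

Look at the inoculum before adjusting the microscope. ORF3 knockout particles from PLC/PRF/5 cells keep a lipid envelope that hides the capsid, and pelleting leaves it in place. Your imager is probably counting real infections that the antibodies could not block.

Treat clarified medium as you would for wild type. Bring it to 1% sodium deoxycholate, hold it at 37°C for 2 hours, and recover the virus above a 50 kDa polyethersulfone membrane (about 3,300 × g, 10 minutes). Put virus-free medium through the same process, because cells killed by leftover detergent also yield fewer foci. If that blank harms the monolayer, exchange the buffer further.

Next, measure the infectious titer again and plate equal, countable doses of treated and mock-treated virus against fourfold dilutions of your reference and a negative serum. A reference curve that appears only with treated virus points to shielding.

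If the scatter persists, suspect remaining membrane. Run both preparations on 10–60% iodixanol at 255,000 × g for 4 hours at 4°C. Successful stripping moves the RNA peak from roughly 1.17 to 1.24 g/mL.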